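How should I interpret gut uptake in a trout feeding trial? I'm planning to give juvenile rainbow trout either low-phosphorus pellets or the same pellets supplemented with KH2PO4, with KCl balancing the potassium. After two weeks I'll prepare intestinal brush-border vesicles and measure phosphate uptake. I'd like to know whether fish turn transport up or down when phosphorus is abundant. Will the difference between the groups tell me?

It will tell you what the KH2PO4 pellets do. That salt supplies acid along with phosphorus, whereas KCl only takes care of potassium, so you need another feed to get at your question.

The direction of the response is exactly where you could be misled. Rats given dihydrogen salts can show higher uptake despite eating more phosphate, and the acid may contribute. Their jejunal vesicles show no such elevation when the foods are all at pH 7.2. That is no forecast for trout, and the outcome isn't consistent between research groups, so try it in your own tanks.

Grind each feed, mix a fixed weight with a fixed volume of water, and compare pH. If there is a gap, make pellets with the same added phosphorus from K2HPO4 plus NaH2PO4, adjusting the ratio until they read the same as the low-phosphorus feed. Recalculate sodium and potassium. Run all three feeds at once in replicate tanks, keeping mealtimes, sampling time and gut region constant.

Use the pH-matched pair of feeds to decide whether phosphorus turns transport up or down.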